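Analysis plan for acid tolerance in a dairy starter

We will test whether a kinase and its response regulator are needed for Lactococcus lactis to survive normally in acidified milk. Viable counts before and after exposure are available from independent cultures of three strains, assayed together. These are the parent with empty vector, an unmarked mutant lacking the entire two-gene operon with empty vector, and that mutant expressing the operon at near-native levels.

We will first compare log survival between mutant and parent, then between complemented strain and mutant, reporting confidence intervals for both differences. A defect that the operon rescues will be read as a requirement under these conditions.

That reading can fail when a knockout leaves either the kinase or the regulator behind, because the lone protein may itself impair the trait and rescue would look the same. Our mutant retains neither protein. The standard knockout and rescue analysis therefore answers the question, and no additional strains are planned.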